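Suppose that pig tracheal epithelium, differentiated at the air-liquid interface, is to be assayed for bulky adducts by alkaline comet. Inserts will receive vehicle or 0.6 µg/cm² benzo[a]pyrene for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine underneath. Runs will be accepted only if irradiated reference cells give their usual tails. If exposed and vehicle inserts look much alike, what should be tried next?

Faulty electrophoresis would be caught by the reference cells, so look elsewhere. The only baseline is itself heavily dosed, and a comparator that mimics the treatment erases the contrast. Nematodes fed unmetabolised L-glucose as a control can likewise respond as they do to ordinary glucose, hiding the sugar's effect. Here, breaks caused by the repair inhibitors could make a genotoxic exposure seem harmless.

Human bronchial cells tolerate this recipe as monolayers, but after differentiation it raises their background damage, for reasons unknown. Pig tissue may behave similarly, and a downward titration will tell. Try the human starting point, 0.25 mM hydroxyurea with 2.5 µM cytarabine, beside zero, half, double and the original strength, each with and without benzo[a]pyrene. If the suspicion is right, vehicle tails should shrink, and the groups should separate at an intermediate strength.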